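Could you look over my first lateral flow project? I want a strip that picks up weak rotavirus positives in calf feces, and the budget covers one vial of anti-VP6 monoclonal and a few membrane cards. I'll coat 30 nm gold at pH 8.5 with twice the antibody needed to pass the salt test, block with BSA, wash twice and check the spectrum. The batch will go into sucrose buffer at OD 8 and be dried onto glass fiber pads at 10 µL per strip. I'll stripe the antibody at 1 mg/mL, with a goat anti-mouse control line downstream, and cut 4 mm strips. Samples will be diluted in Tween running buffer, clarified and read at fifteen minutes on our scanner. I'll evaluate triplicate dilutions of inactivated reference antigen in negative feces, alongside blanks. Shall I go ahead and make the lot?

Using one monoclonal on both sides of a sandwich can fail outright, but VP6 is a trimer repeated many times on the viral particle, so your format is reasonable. Will any of those sites still be free when a weak sample reaches the test line? The gold meets the antigen first and binds throughout migration, while the line gets only brief contact with the same epitope. Washing removes free antibody but leaves everything bound to the gold. Both heavy coating and a large dose of conjugate could therefore mask scarce antigen, even while the control line looks excellent.

Too little gold also costs signal, so the best setting may lie in either direction and may differ between labs. You need to measure it before spending your only vial.

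Hold the lot and make small conjugates at 0.5, 1, 1.5 and 2 times the salt-test minimum, checking their spectra for aggregation. Try each at OD 0.5, 1, 2, 4, 6 and 8, using 10 µL per pad, against duplicate weak positives and blanks in feces. Extend the range if an edge wins, then make the lot with the stable combination giving the strongest line and clean blanks.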